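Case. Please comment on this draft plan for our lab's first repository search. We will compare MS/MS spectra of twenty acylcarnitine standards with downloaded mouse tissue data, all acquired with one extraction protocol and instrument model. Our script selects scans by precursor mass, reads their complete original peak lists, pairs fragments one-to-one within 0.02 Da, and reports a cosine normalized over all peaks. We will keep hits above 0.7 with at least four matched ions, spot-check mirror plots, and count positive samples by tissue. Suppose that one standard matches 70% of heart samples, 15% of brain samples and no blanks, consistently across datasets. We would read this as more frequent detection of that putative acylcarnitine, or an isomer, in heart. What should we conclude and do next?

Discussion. What could make a standard match heart far more often than brain without the compound being detected more often there? My first thought is the score. If a search kept only selected fragments, or normalized over matched peaks alone, unrelated spectra could look excellent. Here the script reads complete peak lists and normalizes over everything, so unexplained signal lowers the cosine. Pairing is one-to-one, so a fragment cannot be counted repeatedly. That worry goes.

Then there is the chemistry. I know that acylcarnitines share a strong fragment near m/z 85 and a loss of trimethylamine, so a high cosine can say more about the class than the chain. However, selecting by precursor mass constrains the chain composition, and requiring four ions prevents a match on one dominant peak alone. Branching and double bond position remain unresolved, but the claim already says putative and allows an isomer. An occasional isobaric impostor is possible, and the planned mirror plots are a proportionate check.

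Could the tissue difference be technical? Extraction and instrument model are shared, and the pattern repeats across datasets, which makes one unusual batch a poor explanation. Clean blanks argue against background contamination or widespread carryover. Brain lipids might suppress ionization or compete for fragmentation scans, so a missing match would not prove absence. That would matter if I were claiming concentrations, but I am only claiming detection frequency. Counting samples also keeps repeated scans of one peak from inflating the result.

Finally, the direction makes biological sense. Heart relies heavily on fatty acid oxidation and is generally rich in acylcarnitines, so 70% against 15% needs no exotic explanation.

I find no flaw that undermines the statement as worded, and I am fairly confident in it. We should run the search as drafted and, given this result, report that the putative acylcarnitine, or an isomer, is detected more frequently in heart than in brain in these datasets.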